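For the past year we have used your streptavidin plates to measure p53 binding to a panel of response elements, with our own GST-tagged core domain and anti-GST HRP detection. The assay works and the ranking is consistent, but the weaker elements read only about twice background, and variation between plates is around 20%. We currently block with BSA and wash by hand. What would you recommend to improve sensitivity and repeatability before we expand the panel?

The biggest gain in sensitivity will probably come from a construct that includes the tetramerisation domain, roughly residues 94 to 360. p53 binds response elements cooperatively as a tetramer, and weak elements suffer most with the core alone. GST dimerises, but doesn't reproduce that arrangement. I'd use a His or FLAG tag with the matching HRP antibody, and rerun your existing panel with both proteins, because the ranking may change.

For repeatability, hand washing is the first suspect. Use a plate washer if available, or a multichannel with four quick, identically timed 200 µL washes containing 0.05% Tween 20. Weak complexes dissociate during every later step, so try adding protein and antibody together to eliminate one round. Use single-use protein aliquots, as the core is unstable, and time the substrate step exactly.

BSA is fine to keep. On one plate, try 1 to 10 pmol DNA per well, 5 to 200 nM protein and two antibody dilutions, with about 10 µg/mL poly(dI-dC). Choose the best ratio of weak element to scrambled DNA. If wells without DNA also read high, reduce the antibody or try a biotin-free blocker.

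Run triplicates and normalise to a reference element titration on every plate, aiming for variation below 15%. If weak elements remain marginal, measure them as soluble competitors against a strong immobilised site, so that their complexes needn't survive washing.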